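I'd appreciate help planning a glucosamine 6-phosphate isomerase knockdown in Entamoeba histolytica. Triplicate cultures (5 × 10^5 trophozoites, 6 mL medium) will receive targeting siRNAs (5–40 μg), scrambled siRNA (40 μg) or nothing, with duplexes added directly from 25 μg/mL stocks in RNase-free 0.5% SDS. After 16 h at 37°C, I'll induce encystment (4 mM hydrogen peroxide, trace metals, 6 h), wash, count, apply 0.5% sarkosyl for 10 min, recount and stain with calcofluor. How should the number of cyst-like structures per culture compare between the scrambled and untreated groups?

Your scrambled and untreated cultures differ in the vehicle as well as the RNA, so it is worth working out the volumes. At 25 μg/mL, 40 μg of siRNA takes 1.6 mL of stock. Adding that to 6 mL gives about 0.105% SDS, or 3.6 mM, while the untreated cultures get none.

That is a concentration used in lysis buffers, and trophozoites have no protective wall. Serum albumin in the medium will bind some SDS, but it would have to sequester nearly all of it to protect them for 16 h at 37°C, which is unlikely. Most should be dead before the peroxide goes in. Expressing the result as a percentage surviving sarkosyl won't rescue the comparison, because your first count comes after that loss.

The duplexes could have some toxicity of their own, but the top dose is only roughly 0.4 μM, and any effect should be small beside the detergent's. More seriously, SDS rises with your targeting dose, from about 0.016% at 5 μg to 0.105% at 40 μg. That could produce a convincing dose-dependent fall in cyst-like structures without any knockdown.

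As written, expect far fewer cyst-like structures in the scrambled cultures, probably almost none, while the untreated cultures should yield sarkosyl-resistant, calcofluor-positive structures. Make fresh stocks in RNase-free water or detergent-free siRNA buffer at around 1 μg/μL, so that the top dose takes 40 μL. Match that volume across groups, include a vehicle control, and check viable counts and knockdown at 16 h before induction. With those changes, scrambled and untreated cultures should give similar numbers.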